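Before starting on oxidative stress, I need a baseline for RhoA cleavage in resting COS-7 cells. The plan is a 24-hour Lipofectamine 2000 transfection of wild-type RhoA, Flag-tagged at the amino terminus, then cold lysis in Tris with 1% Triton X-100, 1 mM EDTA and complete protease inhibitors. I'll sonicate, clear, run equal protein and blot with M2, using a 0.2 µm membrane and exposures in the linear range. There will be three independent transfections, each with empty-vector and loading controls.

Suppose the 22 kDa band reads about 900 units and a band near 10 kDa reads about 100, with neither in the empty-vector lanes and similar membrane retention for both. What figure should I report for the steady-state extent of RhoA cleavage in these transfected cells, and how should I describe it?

Let's begin with what M2 counts. Each full-length molecule and each amino-terminal fragment carries one Flag, so with linear exposures and similar retention, signal follows the number of molecules and needs no correction for size. Now we can ask whether anything we added made the fragment.

Could the tag be responsible? Its aspartate-rich sequence can be a protease target, but cutting there would destroy the epitope or release a peptide of about 1 kDa. A tagged 10 kDa piece needs a cut roughly 70 to 85 residues into RhoA. The tag would have to loosen the fold from a distance, which is unlikely for a short peptide on a terminus that tolerates tags well.

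Next we take the lysis. EDTA removes the magnesium that holds RhoA's nucleotide in place, which can make the protein less stable, while Triton and sonication release lysosomal proteases. However, the lysate is cold, inhibitors are present, and EDTA itself suppresses calpains and metalloproteases. Cutting a tenth of the protein at one position during prompt handling is unlikely. Lysing one parallel well directly in hot SDS would check this cheaply, and would also show any fragment lost in the clearing spin.

Finally, Lipofectamine and overexpression put some stress on cells and may contribute to cleavage. That would matter if we claimed a value for endogenous RhoA in untouched cells, but your baseline is for transfected cells, and the oxidant-treated samples will share that history.

So we report 100/(900 + 100), or about 10%, calculated for each transfection and given with its spread. We describe it as the share of detected Flag-RhoA present as an approximately 10 kDa amino-terminal fragment in cleared lysates of otherwise untreated COS-7 cells, 24 hours after transfection. It is a steady-state abundance, reflecting both formation and removal of the fragment, so it doesn't give a cleavage rate or the fraction of RhoA ever cut.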